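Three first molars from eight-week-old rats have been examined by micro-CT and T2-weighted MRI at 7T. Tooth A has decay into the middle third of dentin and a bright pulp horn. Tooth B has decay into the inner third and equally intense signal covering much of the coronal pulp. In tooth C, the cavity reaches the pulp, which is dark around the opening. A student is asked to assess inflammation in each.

Question 1: Does A have early pulpitis?

Answer: Only histology can tell. Nearly all sound horns at this age are also bright, so brightness there is no evidence of edema.

Question 2: Does B's equal intensity imply equal inflammation?

Answer: No. Inflammation advances by widening the bright area without detectably raising the peak. Compare its extent across adjacent slices with age-matched sound teeth.

Question 3: Is C recovering?

Answer: Darkness around an exposure suggests the severest inflammation. Evidence for these patterns is limited, so confirm them in matched sections.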